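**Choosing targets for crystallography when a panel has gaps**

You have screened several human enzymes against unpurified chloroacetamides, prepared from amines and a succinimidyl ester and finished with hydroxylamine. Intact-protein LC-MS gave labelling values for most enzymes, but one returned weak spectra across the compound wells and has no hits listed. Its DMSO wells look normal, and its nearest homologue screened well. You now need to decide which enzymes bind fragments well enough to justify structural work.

The usual response is to rank targets by hit count and drop the empty one, but that treats an unreadable protein as one that binds nothing. Hydroxylamine carried over from the quench can remove the signal of one protein while sparing its homologue. DMSO wells contain none, so they still look healthy.

Give the affected enzyme four treatments for the full assay time, in the usual buffer and at the usual temperature: DMSO, hydroxylamine only, and an amine-free reaction with and without quenching. Examine raw protein intensity and adduct masses.

If hydroxylamine reduces intensity and the unquenched blank is largely unmodified, repeat the screen without the quench. Include reagent-only wells to reveal chloroacetylation, which appears in steps of about 76 Da. If this dominates, reduce the ester or purify the library. If hydroxylamine has no effect, look for another cause. How often it is responsible, and by what mechanism, remains uncertain.

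Discard compounds that attach more than once. Allocate crystallography effort using hits confirmed with purified compounds, since quenched and unquenched percentages are not directly comparable.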